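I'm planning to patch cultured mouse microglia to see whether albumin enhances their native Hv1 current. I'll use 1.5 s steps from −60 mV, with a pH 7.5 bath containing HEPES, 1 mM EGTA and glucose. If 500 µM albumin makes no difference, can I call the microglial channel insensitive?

Your only reference contains an additive whose own effect you never measure. If it mimics the treatment, the difference between them can vanish. Microscopists meet this with dextran, a supposedly passive marker that collects at the spindle in worm embryos and makes proteins that collect there seem unenriched.

Your suspect is EGTA. In HEK293T cells it shifts Hv1 activation around −40 mV, after which albumin does nothing more, probably because gating is saturated. Masking differs among cell types, so it needs checking in microglia, but you could be calling a responsive channel insensitive.

Test for activation without chelator. At matched pH, compare plain bath, albumin, EGTA and both. If albumin works only without EGTA, either binding or metal removal could explain it. To distinguish them, express the channel, try a mutant that binds zinc poorly (H140A in human numbering), and measure association by FRET.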